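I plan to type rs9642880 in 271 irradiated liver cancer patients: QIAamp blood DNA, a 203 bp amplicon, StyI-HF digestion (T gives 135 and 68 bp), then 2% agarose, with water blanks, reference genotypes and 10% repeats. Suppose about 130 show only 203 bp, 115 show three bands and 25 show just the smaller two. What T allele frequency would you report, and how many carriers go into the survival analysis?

Because the T allele is cut, the 130 samples showing only 203 bp are GG, the 115 with three bands are GT, and the 25 with only the smaller bands are TT. These total 270, so one of the 271 patients remains to be accounted for in the final tally. There are 115 + 50 = 165 T alleles among 540, giving a frequency of 0.306.

The main risk is incomplete digestion. Partial cutting would make TT look like GT, lowering the allele frequency but leaving carrier status unchanged. Moving a carrier into the GG group requires digestion to fail almost entirely, or the cut bands to be too faint to see. The 68 bp band may be weak on 2% agarose, but the 135 bp band is readily resolved from 203 bp and is enough to identify a carrier.

The numbers give little reason to suspect either error. Hardy–Weinberg proportions at this frequency predict about 130 GG, 115 GT and 25 TT, essentially the observed counts, whereas substantial partial digestion would tend to deplete TT and inflate GT. That agreement cannot exclude an occasional miscall, but the reference genotypes would expose a failed batch, the repeats would reveal frequent tube failures, and the 25 fully cut samples show that digestion can reach completion.

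Provided those controls behave, the T allele frequency should be reported as about 0.31, and 140 carriers (115 GT plus 25 TT) should enter the survival analysis against 130 GG non-carriers. The remaining patient should be retyped or listed as uncalled.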